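Anyone who takes a white lead acetate strip at day three as final will misidentify some cultures of Campylobacter fetus. The strip detects hydrogen sulfide, which distinguishes two varieties of this bacterium, and slow producers may need five days to blacken it.

A similar mistake awaits someone watching enzymes dissolve bacteria. An altered enzyme can leave the suspension cloudy long after the normal one has finished, then work rapidly, possibly because wall damage has to build up first.

In both assays, the observation ends before the laggards have begun.

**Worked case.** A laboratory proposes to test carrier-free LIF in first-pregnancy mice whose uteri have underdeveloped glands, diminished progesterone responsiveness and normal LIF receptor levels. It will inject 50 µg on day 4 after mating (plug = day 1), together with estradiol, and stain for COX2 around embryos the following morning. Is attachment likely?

Uterine priming is the counterpart of gas production or lysis, and day 4 is the cutoff inherited from vigorous cases. The stain will probably be negative, even if the uterus is rescuable, and estradiol is unlikely to help. Merely observing for longer is not the remedy here, since the injection itself must meet a primed uterus.

A weak progesterone response can postpone receptivity without abolishing it. The known lag, about one day, comes from a single line, so check when Ihh, Hdc and Fst reach receptive control levels. If that is day 5, inject LIF alone at 09:00 and collect on day 6, with vehicle controls. Then test whether prolonged priming secures decidualization: ovariectomize both genotypes on day 4, supply 2 mg progesterone daily from day 5, give 25 ng estradiol and LIF on day 9, and assess on days 11 and 13.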